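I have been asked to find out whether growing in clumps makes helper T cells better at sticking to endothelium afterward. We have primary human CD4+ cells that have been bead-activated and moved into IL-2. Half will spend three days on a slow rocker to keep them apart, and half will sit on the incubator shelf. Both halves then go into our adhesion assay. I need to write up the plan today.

I should measure surface CD25 and ICAM-1 in both halves before crediting any difference in adhesion to clumping. Days of gentle rocking can lower both, even on cells that are already activated and supplied with IL-2. Since activation also affects adhesion, the simple comparison could exaggerate the role of contact.

Each donor's cells will go into identical plates at the same volume and density. I will stain at the split, at 48 hours and on assay day, reading intensity across all live singlets, because a dimmer cell can still count as positive. For each donor and marker, I expect log2(rocked intensity / static intensity) to be negative. The evidence is thin and labs disagree, so a pilot must show whether that holds here. It will also tell me whether rocking reduces clumps without killing cells.

If the markers drop, I will describe any adhesion difference as a joint effect of motion, contact and activation state. A claim about contact itself would need a second way of separating the cells in stationary wells.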